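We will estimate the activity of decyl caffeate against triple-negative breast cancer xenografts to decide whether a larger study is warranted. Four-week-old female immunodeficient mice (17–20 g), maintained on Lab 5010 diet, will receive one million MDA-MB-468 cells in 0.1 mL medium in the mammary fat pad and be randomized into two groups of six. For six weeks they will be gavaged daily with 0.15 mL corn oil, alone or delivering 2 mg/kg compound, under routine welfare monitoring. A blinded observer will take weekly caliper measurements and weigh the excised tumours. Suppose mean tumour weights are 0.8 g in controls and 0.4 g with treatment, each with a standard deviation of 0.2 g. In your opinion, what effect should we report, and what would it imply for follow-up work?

Your difference is 0.4 g, and with six mice per group and standard deviations of 0.2 g, its standard error is about 0.115 g. That gives a t value near 3.5 on ten degrees of freedom, so chance is an unlikely explanation.

One alternative is that daily dosing makes the treated mice eat less, slowing their tumours through undernutrition. Halving tumour mass that way would probably take a sustained cut in intake of roughly tens of percent, which in young, growing mice would show as clearly poorer weight gain or condition. Each mouse receives only about 40 µg a day of a caffeic acid ester, and gavage leaves the taste of the food unchanged. There is little reason to expect that much appetite suppression, and welfare monitoring should reveal it. Reporting body weights alongside tumour weights will address the point.

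The corn oil also supplies about 1.2 kcal daily, roughly a tenth of a mouse's energy intake, and could influence tumour growth. Both groups get the same oil, chow and handling, however, so this cannot account for the difference between them.

I would report that oral decyl caffeate at 2 mg/kg daily reduced mean tumour weight at six weeks by about 50%, an absolute reduction of 0.4 g (95% confidence interval about 0.14 to 0.66 g, p about 0.006). That warrants a larger study. Because dosing starts around implantation, the result describes inhibition of tumour establishment or growth, and the next study should include tumours that are already established. I would also add several doses, measurements of the ester and caffeic acid in plasma and tumour, and a second triple-negative model, planning for a smaller effect of perhaps 30% given the width of the interval.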